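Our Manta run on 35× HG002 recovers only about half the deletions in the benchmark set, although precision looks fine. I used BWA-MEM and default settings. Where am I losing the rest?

Most of the missing deletions are probably in tandem repeats, especially those between 50 and 300 bp, where short reads often give no clear breakpoint signal. Some junctions look just like the reference, while others are distinctive but crossed by very few correctly sequenced reads. Your depth and aligner are fine. Against a comprehensive assembly-based HG002 benchmark, about half is unsurprising for Manta. Against GIAB v0.6 Tier 1, I'd expect nearer 60 to 75%, so the comparison may also be costing you.

Check the scoring first, since that needs no new calling:

- Use the matching benchmark BED and reference build, remembering that v0.6 is on GRCh37. Keep only passing truth deletions of at least 50 bp, and make sure insertions aren't in the denominator.
- Allow for different representations of the same deletion. Start with Truvari bench using `--passonly --includebed regions.bed --refdist 500 --pctsize 0.7 --pctseq 0`, which disables sequence comparison for symbolic alleles. Your good precision suggests that looser matching will recover only a little.
- Repeat with Manta's filtered calls included, keeping the truth set fixed, then score candidateSV.vcf.gz. Deletions present there but missing from the passing diploidSV.vcf.gz calls were lost during scoring or filtering. You may rescue some by relaxing the responsible filter.

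The most informative test is to split recall by size and overlap with the GIAB tandem repeat annotations. Outside repeats, deletions above 300 bp should be recovered at roughly 85% or better. If so, Manta is working normally. If not, inspect twenty misses in IGV and check the insert size distribution and run logs for short fragments or incomplete processing.

If you need to explain the repeat misses, take their alleles from the HG002 assembly and check whether read-length windows across each junction fit the deletion better than the reference. Where most do, map your reads to those alleles and count error-free junction reads. Far fewer than at detected deletions suggests poor sequencing.

For more sensitivity, add deletions of 50 bp and above from DeepVariant or HaplotypeCaller, and try a second caller such as Dysgu, expecting modest gains. Genotyping known variants with PanGenie can recover considerably more, but use a panel excluding HG002 and its parents to keep the test fair. If you need novel deletions within repeats, use HiFi or nanopore reads with Sniffles2.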